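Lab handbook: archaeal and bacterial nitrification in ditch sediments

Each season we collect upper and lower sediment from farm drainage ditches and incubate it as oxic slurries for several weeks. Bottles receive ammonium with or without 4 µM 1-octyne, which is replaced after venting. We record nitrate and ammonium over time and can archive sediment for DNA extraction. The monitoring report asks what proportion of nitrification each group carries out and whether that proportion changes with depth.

Establish how well octyne worked in each sediment before partitioning. Bacteria can remain substantially active at this dose, and differences in inhibition can resemble a depth trend.

1. Include uninhibited, octyne, acetylene and no-ammonium bottles, ideally with several octyne doses. Evidence for bacterial escape is indirect, so our sediments need their own check.

2. Calculate rates from nitrate, because nitrogen released from sediment makes ammonium loss an underestimate.

3. Quantify both groups' amoA at the start and end of every treatment. This is the decisive step. Bacterial growth with nitrate production under octyne indicates incomplete inhibition, assuming growth requires ammonia oxidation. Tight replicates and successful acetylene controls cannot replace this check.

4. Compare archaeal growth among treatments, since similar growth under acetylene suggests it does not depend on nitrification.

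5. Use subtraction only where inhibition is validated. Where it is incomplete, fit all treatments jointly for each ditch and depth, giving each group these equations:

   r = f × vmax × B × C/(K + C)

   dB/dt = Y × r − k × B

   The symbols denote oxidation rate (r), remaining activity (f), maximum rate per cell (vmax), cell density (B), ammonium (C), half-saturation (K), yield (Y) and decay (k). The summed rates give nitrate production. Assume one amoA copy per archaeon and three per bacterium. Set f to one without inhibitor and zero with acetylene. Under octyne, estimate it for bacteria and leave it at one for archaea. Add ammonium release, assimilation or independent archaeal growth if the data require them.

6. Use Bayesian fitting with literature priors. Log-transform nitrate and gene counts, and weight scarce measurements more heavily so that they are not swamped.

7. Integrate each group's uninhibited rate to obtain its share. Distrust poor fits, and identify parameters that merely repeat their priors, because the data have not constrained them.

8. Label unverified results "octyne-resistant nitrification, possibly including bacteria." Standard primers miss comammox, so assay them separately or note that the bacterial share may include them.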